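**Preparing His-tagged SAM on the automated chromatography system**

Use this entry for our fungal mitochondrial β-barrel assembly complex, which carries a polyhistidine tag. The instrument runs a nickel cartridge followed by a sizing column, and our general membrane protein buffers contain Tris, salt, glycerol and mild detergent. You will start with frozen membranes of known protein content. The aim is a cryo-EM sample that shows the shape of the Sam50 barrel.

1. Add 200 mM arginine to cold extraction buffer, adjust to pH 8.0, and only then add 2% LMNG for 1.5 hours. Our general buffers can let SAM form artificial inverted dimers with open gates, and removing these later costs protein.
2. Load the clarified extract. Keep 200 mM arginine and 0.02% GDN in both wash and elution, starting with 20 mM and 300 mM imidazole respectively. This maintains protection during capture. Leave out EDTA, which strips nickel.
3. Check a pilot's flow-through and washes. This recipe comes from Strep-Tactin purification and is untested on nickel, where arginine can weaken binding. If losses are large, lower the imidazole, lower the arginine or change tags.
4. Run the sizing column in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Arginine is dispensable at this stage.
5. Concentrate to 5–6 mg/mL and compare with an arginine-free preparation on blue-native PAGE, because suppression is partial. Adopt the lowest dose giving mostly monomers, then check subunits by SDS-PAGE and residual pairing in class averages.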